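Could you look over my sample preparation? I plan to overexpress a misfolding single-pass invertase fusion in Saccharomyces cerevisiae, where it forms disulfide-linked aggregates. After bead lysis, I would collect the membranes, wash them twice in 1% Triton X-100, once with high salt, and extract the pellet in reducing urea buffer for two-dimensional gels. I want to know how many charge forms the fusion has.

Drop both Triton washes. They enlarge aggregates of this kind until reducing urea buffer no longer dissolves them. Your fusion would stay in the final pellet, and you might wrongly decide that it was inherently insoluble. Taken from unwashed membranes, the same aggregates dissolve almost completely.

Collect the membranes and resuspend them directly in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. The DTT is essential because disulfides link the chains. Spin at 16,000 × g for 45 minutes at 20°C and take the supernatant for focusing.

Expect more yeast protein in the background, so locate the fusion by immunoblotting. Look at how well it resolves before counting charge forms, since a dissolved protein can still focus poorly. If you need some cleanup, wash the membranes in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF, with no detergent. For your first gel, go straight from the membrane pellet to the complete reducing buffer.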